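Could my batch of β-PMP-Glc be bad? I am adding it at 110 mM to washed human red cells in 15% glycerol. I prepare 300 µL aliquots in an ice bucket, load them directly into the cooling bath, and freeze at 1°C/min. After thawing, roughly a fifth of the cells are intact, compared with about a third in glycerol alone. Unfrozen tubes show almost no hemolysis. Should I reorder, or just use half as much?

Change your handling first. Hold the mixture for 10 minutes at room temperature before cooling, staggering tubes to equalize exposure. Cold or skipped incubation makes this compound harmful, costing 10–20 percentage points against glycerol alone, whereas 5–10 warm minutes should give a similar gain. Halving the dose is no safe compromise, because 55 mM can also fall below control.

The evidence is narrow, so check 0, 5, 10 and 30 minutes, warm and cold, with matched glycerol controls. Expect the benefit to fade by 30 minutes. Judge by thawed samples, since unfrozen cells hide this injury.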